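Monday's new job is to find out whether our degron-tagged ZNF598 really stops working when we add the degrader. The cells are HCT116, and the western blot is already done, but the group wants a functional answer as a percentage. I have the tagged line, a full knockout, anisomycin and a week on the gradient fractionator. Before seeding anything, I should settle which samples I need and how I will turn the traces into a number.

Human cells with no ZNF598 still form halfmers in anisomycin, while their shift from polysomes into 60S and 80S is blunted. That decides my readout. I would naturally have watched for the halfmer shoulders to disappear, since splitting can strand a 40S on the message. But a perfect degrader could leave them standing, and if they were half my score I would report about 50% inhibition for a complete block. Nor can I fix them by scaling to the knockout, because I would be dividing by a difference close to zero. They get a separate plot.

Success should mean higher polysomes, lower 60S and lower 80S than in stressed vehicle cells. I must resist dropping 80S merely because my mental model yields only subunits.

I need vehicle, degrader and knockout samples, each with and without anisomycin, from independent cultures. I will begin at about 500 nM and run a time course to find the widest gap between vehicle and knockout.

On each trace I will integrate the three regions as fractions of all ribosomal absorbance, using a fixed rule for cutting off shoulders. Each Δ is the stressed fraction minus its unstressed match. Percentage inhibition is then 100 × (Δvehicle − Δdegrader)/(Δvehicle − Δknockout), with the knockout term measured, never set to zero. I will average only the regions where the control gap clearly beats replicate scatter. They describe one movement of material, so they ought to agree, and my uncertainty must come from the separate cultures.

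What could fool me? The degrader might reduce ribosome loading. If it alters the unstressed trace, I will assess elongation by harringtonine runoff with puromycin labelling. I will also dose the knockout, where an on-target effect should be absent.

My report should say that the approach comes from deletion in one neuroblastoma line and still needs validating for acute degradation.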